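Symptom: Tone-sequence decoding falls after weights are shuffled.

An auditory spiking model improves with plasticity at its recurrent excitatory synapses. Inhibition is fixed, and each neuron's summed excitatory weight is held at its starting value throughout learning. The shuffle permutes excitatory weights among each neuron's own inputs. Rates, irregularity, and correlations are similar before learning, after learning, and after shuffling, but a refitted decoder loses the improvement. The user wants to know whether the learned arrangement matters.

Take the loss as evidence that the arrangement matters, and confirm it on held-out sequences over several shuffles and seeds. Shuffling misleads when learning improves decoding by shifting excitation/inhibition balance and the permutation then destabilizes firing. That situation calls for an untrained random network set to the final balance. Here every neuron keeps its original totals and the activity regime holds steady, so such a control would merely reproduce the starting condition. Report the initial, trained, and shuffled accuracies with intervals, and limit the conclusion to this task.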